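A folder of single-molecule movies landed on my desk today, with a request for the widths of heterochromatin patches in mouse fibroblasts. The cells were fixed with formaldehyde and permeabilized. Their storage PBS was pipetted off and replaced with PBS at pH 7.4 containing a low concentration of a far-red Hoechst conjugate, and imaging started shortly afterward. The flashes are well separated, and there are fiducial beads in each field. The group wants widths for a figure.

These movies arise because probe molecules diffuse through the nucleus, bind DNA briefly and appear as sharp spots while they are held still. Accumulating their positions traces out the chromatin as it was during recording, so I need to know what liquid it was sitting in.

Some DNA localization images rely on acid to produce the flashes. If fixed nuclei are switched straight to about pH 3.6, they can quickly lose something like two fifths of their volume, even with almost no salt present. For that kind of imaging I would have glucose oxidase lower the pH on the sample over several hours. My cells, however, went from PBS into PBS at pH 7.4, and the sparse signal comes from transient binding. There was no acid step to contract them.

I will fit the spots, remove drift using the beads, and measure the full width at half maximum across each patch. I will give those widths unscaled, together with the localization precision, and describe them as measurements of fixed cells.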